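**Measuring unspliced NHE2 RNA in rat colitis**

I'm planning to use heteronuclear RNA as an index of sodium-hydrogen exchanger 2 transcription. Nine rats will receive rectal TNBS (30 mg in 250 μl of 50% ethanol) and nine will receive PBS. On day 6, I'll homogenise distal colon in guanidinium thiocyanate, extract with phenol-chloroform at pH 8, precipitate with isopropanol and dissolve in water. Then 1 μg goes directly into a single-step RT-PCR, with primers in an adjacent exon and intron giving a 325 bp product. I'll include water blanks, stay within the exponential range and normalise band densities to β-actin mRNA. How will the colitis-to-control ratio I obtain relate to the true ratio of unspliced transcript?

Your band will report any template containing that exon-intron junction, and the NHE2 gene contains it just as the unspliced RNA does. The question is therefore how much genomic DNA reaches the tube. Acidic phenol removes most DNA from the aqueous phase, but at pH 8 DNA stays there with the RNA, and isopropanol precipitates both. With no DNase step, it goes straight into your PCR and gives an identical 325 bp product.

The amount is likely to be substantial. Tissue contains DNA and RNA in broadly comparable masses, and even 100 ng of rat DNA supplies roughly 30,000 gene copies. Unspliced RNA is short-lived, perhaps a few copies per expressing cell, whereas every cell contributes two gene copies, including muscle and infiltrating leukocytes that express little or no NHE2. The DNA signal could easily match or exceed the RNA signal.

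If NHE2 transcription stopped entirely, you would still see a convincing band. Water blanks would be clean, exponential amplification would faithfully count both templates, and β-actin would not correct the error, because its signal comes mostly from abundant mRNA. As an illustration, if DNA supplied 80% of the control signal, a true halving would appear as a ratio of 0.9. Inflammation could also change the DNA-to-RNA ratio or β-actin level enough to create an apparent difference in either direction.

Your measured ratio will most likely be pulled towards 1, potentially hiding a real change, and you could not recover the true ratio from it. Extract with acid phenol at about pH 4, treat with RNase-free DNase, and run every sample with and without reverse transcriptase at the same cycle number. Acid extraction alone is not enough for so rare a target. Once the reactions without reverse transcriptase are blank or negligible, you can read the band as unspliced RNA.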